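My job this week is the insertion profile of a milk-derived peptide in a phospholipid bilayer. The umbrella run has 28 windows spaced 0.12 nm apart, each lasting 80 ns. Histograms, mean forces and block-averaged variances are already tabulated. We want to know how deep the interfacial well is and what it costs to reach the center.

It is tempting to plug those variances into a Gaussian process and tune only the kernel. But the noise also has to absorb kernel mismatch, numerical error and overlooked correlations. Without that allowance, the length scale can collapse and distort the well. I'll use C = K + blockdiag(σf²I, σd²I), where K is the joint kernel covariance, σf is the histogram free energy noise and σd is the force noise. Both get inferred alongside the kernel's length and amplitude, under broad priors. A length far below 0.12 nm would make me suspicious.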